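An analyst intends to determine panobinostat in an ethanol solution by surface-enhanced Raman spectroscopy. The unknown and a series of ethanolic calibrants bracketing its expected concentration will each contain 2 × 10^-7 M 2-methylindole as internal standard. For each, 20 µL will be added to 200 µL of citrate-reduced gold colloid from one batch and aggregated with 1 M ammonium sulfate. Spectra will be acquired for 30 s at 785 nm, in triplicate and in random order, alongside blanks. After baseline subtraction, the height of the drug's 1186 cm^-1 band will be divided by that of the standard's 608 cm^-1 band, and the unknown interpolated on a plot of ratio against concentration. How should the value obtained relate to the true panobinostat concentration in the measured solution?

Following the drug from the vial, it is diluted elevenfold into the colloid, divides between the liquid, the tube wall and the gold, and gives most of its signal from the fraction trapped in gaps between aggregated particles. Much of it may never be seen. However, your calibrants carry the same ethanol and meet the same colloid and salt, so the same fraction is left behind at a given concentration. The internal standard helps correct for variation in aggregation and focus, and random order keeps drift from becoming a systematic error.

One concern is that panobinostat itself contains a 2-methylindole unit, so it may contribute intensity near 608 cm^-1. It may also displace the standard from the gold, since its hydroxamic acid and amine give it additional ways to bind. Overlap would flatten the plot, while displacement would tend to steepen it. Both occur equally in a calibrant and an unknown of the same concentration, so they change the curve's shape without biasing the interpolation. They would matter only if you forced a straight line through curved data, or if overlap or surface saturation made the response nearly flat. Your bracketing calibrants will show either directly.

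Something present only in the unknown could also compete for the gold or add a band at either position. That would be a serious concern in plasma or a complex formulation, but a plain ethanol solution matches your calibrants and gives no reason to expect it.

The interpolated value should therefore match the true panobinostat concentration within the method's precision, with no expected systematic bias, provided it lies on the rising part of the calibration. If you plot the calibrants' concentrations before addition to the colloid, the result refers directly to the ethanolic solution and needs no elevenfold correction.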